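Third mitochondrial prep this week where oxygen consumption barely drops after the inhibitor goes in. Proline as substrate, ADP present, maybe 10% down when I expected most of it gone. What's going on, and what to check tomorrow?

My best bet is that proline is outcompeting the inhibitor, assuming it's a reversible one such as THFA. With 5 to 10 mM proline, even millimolar inhibitor can leave enough PRODH activity to support most of the respiration. I'd consider these causes, in order:

- There is too much proline for the dose. Drop to 1 to 2 mM and titrate the inhibitor to 10 mM. If it's N-propargylglycine, the issue is more likely timing, because inactivation is slow and proline protects the enzyme. Preincubate for 15 to 30 minutes without proline.
- The stock is weak or wrong, especially if all three preps shared it. Remake it, bring acidic stocks to about pH 7.2, and check the label. The S enantiomer of THFA is the one to use, and ordinary propargylglycine is a different compound from N-propargylglycine.
- The oxygen is going to something else. Endogenous substrates, added malate or glutamate formed from proline can sustain respiration. Omit malate, let the rate run down with ADP first, and add the inhibitor before proline. Check that it's pure L-proline too, since D-proline feeds D-amino acid oxidase, particularly in kidney preps.
- The inhibitor doesn't suit the tissue. S-5-oxo-2-tetrahydrofurancarboxylic acid works in mouse liver mitochondria but can leave kidney respiration unchanged even when PRODH drives it. If you're using it on mouse kidney, first try THFA, which works in both.

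Tomorrow, I'd start two chambers with mitochondria and ADP, one with fresh inhibitor and one with vehicle. Once the baseline settles, step L-proline through 0.5, 1, 2, 5 and 10 mM. Then add 0.5 µM rotenone with 10 mM succinate, which should give matching rates if the inhibitor is selective, and finish with 2.5 µM antimycin A. Proline can boost the succinate rate, so recheck any mismatch without it.

Inhibition that fades as proline rises means competition, while strong inhibition at the usual concentration points to the old stock or the order of addition. If proline barely raises the vehicle rate, there was little PRODH signal to inhibit. Anything surviving antimycin is background to subtract.

If it's still unclear, I'd test the inhibitor on proline-dependent DCPIP reduction in freeze-thawed mitochondria, which takes transport out of the question, with liver as a positive control.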